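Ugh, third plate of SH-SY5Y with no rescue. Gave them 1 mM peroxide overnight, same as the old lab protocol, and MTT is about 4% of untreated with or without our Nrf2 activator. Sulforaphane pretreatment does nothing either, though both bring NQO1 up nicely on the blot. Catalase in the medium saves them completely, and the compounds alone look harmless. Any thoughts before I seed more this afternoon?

My bet is that 1 mM overnight is simply too harsh to rescue. NQO1 induction shows that both compounds engage Nrf2, and catalase shows that the killing is peroxide-dependent, but at 4% of control you have probably overwhelmed any defence the cells can induce.

Seed this afternoon for a dose response, at about 15,000 to 20,000 cells per well in a 96-well plate. Tomorrow, pretreat with vehicle, your activator or sulforaphane for 16 to 24 hours at the doses that raised NQO1. Then give 0, 50, 100, 150, 200, 300, 500 and 1,000 µM freshly diluted peroxide overnight, in triplicate, keeping a few catalase wells and cell-free blanks. Look for a shift in the curve, especially where vehicle cells retain 40 to 60%.

Keep density and medium constant, since both change the effective dose, and check for pyruvate, which consumes peroxide. Normalise each pretreatment to its own no-peroxide wells, and confirm any rescue by cell counts or LDH, because Nrf2 can alter MTT reduction.

If only sulforaphane protects, revisit your compound's dose and timing. If neither shifts the curve, try tert-butyl hydroperoxide or 6-hydroxydopamine, since Nrf2 induction may protect better against those than against a peroxide bolus.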